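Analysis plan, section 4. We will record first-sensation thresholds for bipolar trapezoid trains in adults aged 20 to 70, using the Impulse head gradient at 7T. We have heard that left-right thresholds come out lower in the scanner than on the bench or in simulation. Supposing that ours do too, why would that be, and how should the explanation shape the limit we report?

We expect x, which stimulates the face, to fall roughly 40% below bench at 300 µs, while y and z roughly agree. The reason is unsettled. Footward heads or older volunteers may inflate bench values, but the groups may simply differ. The simulation error is also unexplained, with modeling of facial tissue one candidate. We therefore will not rely on adjusted bench figures. We will derive the x limit from scanner responses at the deepest image-verified position, using logistic regression with age and axial offset and retaining participants who feel nothing.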